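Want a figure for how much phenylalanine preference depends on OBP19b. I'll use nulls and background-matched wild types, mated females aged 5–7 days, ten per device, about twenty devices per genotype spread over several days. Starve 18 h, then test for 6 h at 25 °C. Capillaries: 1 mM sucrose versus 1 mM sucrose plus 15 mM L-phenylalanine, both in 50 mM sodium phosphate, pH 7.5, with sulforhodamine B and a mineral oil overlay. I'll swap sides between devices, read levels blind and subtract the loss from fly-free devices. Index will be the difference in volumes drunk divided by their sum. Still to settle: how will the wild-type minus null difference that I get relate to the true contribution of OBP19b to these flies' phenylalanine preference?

Capillary feeding assays were developed for adult flies drinking sugary liquid food. They rely on solutes staying dissolved and on intake being distinguishable from evaporation. Phenylalanine at 15 mM is roughly a tenth of its solubility limit and is stable over six hours. These solutions are less appetising than standard food, so small volumes could make the index noisy. However, ten starved flies per device, the oil overlay and fly-free blanks should keep intake measurable, with residual error mostly adding scatter.

Sucrose could also interact with phenylalanine taste, so that the genotype difference partly reflected sugar sensing. That would require a substantial mixture effect that also depended on OBP19b. At 1 mM, sucrose is a weak stimulus, and it is identical in both capillaries, as are the buffer and dye. A large distortion is therefore unlikely. The buffer also prevents a pH difference from serving as a cue.

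The wild-type minus null difference should therefore approximate the true contribution of OBP19b under these conditions, without an appreciable bias in either direction. It should be reported in preference-index units, with a confidence interval based on devices and allowing for day, and it applies to starved, mated females choosing 15 mM phenylalanine in this vehicle.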